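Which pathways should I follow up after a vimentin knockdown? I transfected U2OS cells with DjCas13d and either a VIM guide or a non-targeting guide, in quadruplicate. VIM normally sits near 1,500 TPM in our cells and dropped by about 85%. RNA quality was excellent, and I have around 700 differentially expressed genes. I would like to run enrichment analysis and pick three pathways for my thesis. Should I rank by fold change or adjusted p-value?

**Best answer:** Hold off on ranking, because much of that list may have nothing to do with vimentin. Once Cas13d binds its target, it starts cleaving neighbouring RNAs too, and a message at 1,500 TPM switches on a lot of enzyme. DjCas13d can then push hundreds of genes in either direction without visibly harming rRNA. Your control never switches the enzyme on, and four replicates just give the artifact better p-values. Enrichment analysis would inherit all of it.

I would rebuild the list this way.

1. Confirm where VIM ranks in your control libraries. Anything in the top 5% is a concern, and yours should be well inside that. Nobody has established a safe threshold.
2. Move the same spacer to hfCas13d. This is the change that matters most, as it typically depletes about as well and disturbs far fewer genes. Accept a slightly weaker knockdown, or try new guides if it is inadequate. Simply using less DjCas13d is no guarantee.
3. Before paying for libraries, add a fluorescent reporter that your guide does not target. After 24 to 48 hours, divide its signal with the VIM guide by its signal with the control guide, for each enzyme separately. Values repeatedly under one point to collateral cleavage, although one is not proof of innocence. Also look for extra bands beneath 28S.
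4. Put your remaining budget into hfCas13d with VIM and control guides.
5. In both datasets, see whether Cas13d transcripts, or reporter transcripts where present, dropped in the VIM samples. Provided knockdown is similar, set aside genes that respond only with DjCas13d.
6. Run enrichment on the hfCas13d results, and verify the genes driving your pathways with siRNA or CRISPRi. Even hfCas13d is imperfect against extremely abundant RNAs.

The evidence covers few targets and cell lines, and labs disagree, so let your own reporter comparison test this advice.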